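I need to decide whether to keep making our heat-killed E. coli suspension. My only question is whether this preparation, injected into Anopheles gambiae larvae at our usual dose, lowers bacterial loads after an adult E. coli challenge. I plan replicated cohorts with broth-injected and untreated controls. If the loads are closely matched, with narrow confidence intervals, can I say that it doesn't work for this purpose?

Differences in adult load reflect what the larvae actually received, which here is precisely what you want to evaluate. Trouble comes when killed cells are used to judge larval infection, since in this mosquito live E. coli lowers loads by roughly 60–80% and heated cells hardly do. Your claim concerns only the suspension, so it needs no live larval group.

Challenge five-day-old adults, measure loads 24 hours later, and compare with both controls within each sex. If they match, report that this preparation at this dose does not lower adult loads.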